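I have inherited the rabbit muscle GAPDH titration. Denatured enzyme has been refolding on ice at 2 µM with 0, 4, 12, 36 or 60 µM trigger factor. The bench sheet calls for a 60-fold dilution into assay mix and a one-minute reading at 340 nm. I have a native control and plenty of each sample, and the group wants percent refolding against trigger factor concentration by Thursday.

These absorbance traces arise from assembled enzyme making NADH. A subunit bound to trigger factor may be nearly native, but it contributes nothing until it joins its partners. My top sample carries 1 µM chaperone into the cuvette, enough to bind about three quarters of the monomers if Kd is 0.3 µM. Rebinding will delay assembly, perhaps beyond ten minutes, so a one-minute reading would miss more recoverable enzyme at each step up the series. I need the later slopes.

1. I will pilot the 60 µM sample, reading every 15 seconds. My first guess is 45 minutes, but I will keep going until the slope stops rising.
2. I will run all samples, the native control and a blank for that long, starting immediately after mixing. Enzyme amounts and dilutions must match, and substrate must outlast the lag.
3. I will slide a window along each trace, wide enough to smooth the noise, and fit that trace's steepest sustained straight stretch.
4. I will compute percent yield as 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope), noting that it includes assembly-competent subunits.
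5. I will list each lag separately, as the time when the fitted line crosses the starting absorbance.
6. I will extend any run that ends while accelerating. If substrate loss or product buildup intervenes, I will label the yield a lower bound.

To check my interpretation, I will see whether the lag grows with trigger factor and shrinks with more GAPDH at a fixed ratio. Activation should also be much quicker than the hour or more needed for refolding from denaturant, or I could be counting fresh folding. Protease resistance would test whether the bound protein is nearly native. Any remaining drop at 60 µM goes in the report, since delayed assembly may not explain everything.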